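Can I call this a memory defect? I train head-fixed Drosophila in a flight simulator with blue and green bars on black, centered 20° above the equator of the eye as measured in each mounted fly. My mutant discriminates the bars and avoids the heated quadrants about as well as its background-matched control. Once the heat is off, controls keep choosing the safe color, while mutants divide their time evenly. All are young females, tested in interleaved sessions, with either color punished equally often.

Yes, that is the reasonable reading, provided the direct comparison between genotypes supports it.

There is a layout problem that can mimic this phenotype. On black, bars at or below the eye's equator can give near-zero memory even in normal flies that discriminate them and avoid heat. It can also arise with raised bars if the head is pitched upward. However, your bars are 20° above the equator as measured in each fly, which is the recommended position for color and already accounts for pitch. Your controls also remember under the same conditions. You have no reason to move the bars or run an elevation series.

Proceed with the ordinary analysis. For each fly, calculate (safe time − punished time)/total time during the heat-off test. Compare mutants with controls directly, for example with a Mann-Whitney test, and report the difference with a confidence interval. Show discrimination and training avoidance alongside it, and describe the result as impaired color memory in this assay. A rescue or second allele would help tie the defect to the gene.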